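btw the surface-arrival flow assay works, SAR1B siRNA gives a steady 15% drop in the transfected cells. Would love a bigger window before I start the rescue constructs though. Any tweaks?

My first try would be to split the files you have by cargo expression. SAR1A may cover modest loads, leaving a larger defect in bright cells that gets diluted in your overall 15%. Gate on live singlets and keep the brightest, provided they're on scale. Call the top fifth of reporter-positive controls high, split the rest into low and medium, and apply the same total reporter boundaries to the knockdown. Compare median background-corrected surface/total within each. Don't trim cells where surface signal plateaus, as export capacity may be limiting there, but titrate the antibody to rule out a staining plateau. This isn't a given for SAR1B, so check that the gap widens with load and survives moving the cutoff. If so, fix the high gate as your main comparison for subsequent experiments, and still report the others.

Next, try an earlier readout. Partial loss of SAR1 should mainly slow export, so knockdown cells catch up as controls plateau. If your cargo is synchronised, sample at about 0, 15, 30, 45, 60 and 90 minutes after release and pick the point where controls reach roughly half their final signal. Stop transport with ice-cold buffer and stain cold. If it's a steady-state assay, adding a release step such as RUSH is probably the best investment.

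The biggest biological limit is probably SAR1A, which covers for SAR1B with many cargoes. Compare SAR1A, SAR1B and double knockdown at equal total siRNA, around 20 nM. A partially depleted SAR1A background could widen the window, although strong double depletion can make cells sick, and your rescue would then say less about SAR1B specifically. Check the knockdown too, by qPCR or a paralogue-specific antibody, since many antibodies see both. If it's below about 80%, try another siRNA or wait 72 hours rather than 48. A brefeldin A well will show your assay's floor, so you can tell whether background is compressing the difference.

I'd give this one or two rounds and start cloning meanwhile, as a steady 15% is workable with paired replicates, though partial rescue will be hard to resolve. Make the constructs siRNA resistant and preferably untagged, with a separate fluorescent marker. Gate on low expression of that marker, keeping your cargo gates unchanged, because excess SAR1 can itself disturb export. Include empty vector and the rescue construct in control cells. If the window stays too narrow, a SAR1B knockout pool is a good next step.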